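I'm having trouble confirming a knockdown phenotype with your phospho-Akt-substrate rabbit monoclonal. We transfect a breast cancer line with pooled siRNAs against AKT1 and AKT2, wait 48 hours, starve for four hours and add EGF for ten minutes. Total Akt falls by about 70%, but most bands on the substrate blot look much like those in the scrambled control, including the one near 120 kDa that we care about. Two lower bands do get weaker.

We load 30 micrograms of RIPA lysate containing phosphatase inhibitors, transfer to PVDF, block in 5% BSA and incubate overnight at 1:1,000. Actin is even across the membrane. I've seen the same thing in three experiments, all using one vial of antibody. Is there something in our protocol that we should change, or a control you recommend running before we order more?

Your blotting conditions look fine, and a new vial is unlikely to change the result. Most likely, the remaining 30% of Akt is enough to phosphorylate its substrates, or the 120 kDa band belongs to another kinase. EGF strongly activates RSK and S6K, which phosphorylate the same motif.

I'd run one inhibitor experiment, with unstimulated and EGF-only controls, pretreating for an hour:

- Use 1 to 2 micromolar MK-2206 to inhibit Akt, and confirm loss of phospho-Akt Ser473 and phospho-PRAS40 Thr246.
- Use 100 nM trametinib to block ERK and RSK activation, and check phospho-ERK.
- Use 100 nM rapamycin to block S6K activation, and check phospho-S6K Thr389.
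- Combine MK-2206 and trametinib, since some sites are shared.

If MK-2206 removes the band and rapamycin doesn't, the knockdown is probably insufficient. Try 72 hours, add AKT3 siRNA if your line expresses it, as many triple-negative lines do, and use a submaximal EGF dose, around 1 to 5 ng/ml. Blotting your existing lysates for phospho-PRAS40 will quickly show how much Akt activity survived.

If trametinib or rapamycin removes it, follow up RSK or S6K, respectively. If nothing does, several proteins may overlap at 120 kDa, so immunoprecipitate your candidate and probe that, with a phosphatase-treated sample to confirm that the signal is phospho-dependent.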